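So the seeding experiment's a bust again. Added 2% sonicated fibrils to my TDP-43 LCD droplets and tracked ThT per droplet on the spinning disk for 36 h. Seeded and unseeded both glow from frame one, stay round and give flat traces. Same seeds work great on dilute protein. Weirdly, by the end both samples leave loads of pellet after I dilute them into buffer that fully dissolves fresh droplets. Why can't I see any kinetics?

Most likely droplet brightness isn't reporting conversion. ThT lights up in fresh droplets, probably because they are viscous, and they can stay round and equally bright while amyloid forms. Your pellet suggests they are solidifying.

Follow whole-sample ThT in a sealed plate every 15 minutes from mixing, and compare seeded and unseeded half-times. Include a seeds-only blank. Early points matter, since both samples may have plateaued by 36 h.

If bulk traces are flat too, make that dilution test your readout. Set up one tube per time point (0, 0.5, 1, 2, 4, 8, 24 and 36 h), dilute into dissolving buffer, spin at 20,000 g for 20 minutes, and run supernatant and pellet on a gel.

Check washed pellets by ThT and negative-stain EM, because a nonamyloid gel could also explain this. If you find fibrils but the curves overlap, the seeds may not be entering (label some to check), or droplets already nucleate quickly unaided.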